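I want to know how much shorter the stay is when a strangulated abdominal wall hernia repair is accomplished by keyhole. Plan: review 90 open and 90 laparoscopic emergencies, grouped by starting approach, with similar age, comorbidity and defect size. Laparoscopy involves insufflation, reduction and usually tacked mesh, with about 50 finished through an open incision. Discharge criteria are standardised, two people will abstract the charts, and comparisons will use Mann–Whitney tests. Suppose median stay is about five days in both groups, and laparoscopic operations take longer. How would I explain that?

The likeliest explanation is that about 50 of the 90 laparoscopic patients, or 56%, ended up having open surgery. Equal medians therefore do not tell you how much shorter the stay is after a repair completed by keyhole.

With only about 40 completed cases, the group's median is heavily influenced by patients recovering from an open incision. Those 40 could go home days earlier while the overall median stayed near five. Conversion also helps explain the longer operations, since it adds an open repair to the time spent on access and attempted reduction.

Grouping by starting approach is right for judging a policy of attempting laparoscopy, so keep that analysis. For your question, also report stay and operating time separately for completed laparoscopic, converted and planned open repairs, with reasons for conversion. Completed cases will tend to be the easier ones, with less dead bowel, so compare them with open cases of similar severity and resection status. Even then, some selection will remain, and any saving in days may overstate the benefit of the keyhole technique itself.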